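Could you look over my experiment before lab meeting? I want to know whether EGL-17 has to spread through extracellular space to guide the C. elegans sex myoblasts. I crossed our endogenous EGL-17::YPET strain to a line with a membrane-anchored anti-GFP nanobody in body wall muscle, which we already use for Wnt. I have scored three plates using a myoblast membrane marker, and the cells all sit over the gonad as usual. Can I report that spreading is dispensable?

Not yet, because you have not shown that you intercepted any ligand. This trap, Morphotrap, can work for Wnt yet fail to capture EGL-17::YPET despite the compatible tag. The reason is unknown. Image the muscles first. If they carry no ligand, the normal positions say nothing about spreading, and you should use the receptor as your binder.

1. Choose EGL-15(5A), the isoform that EGL-17 requires. The 5B isoform serves the other FGF, LET-756.
2. Build Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH, which gives muscle the receptor and a separately translated membrane marker.
3. Insert one copy at a safe harbour using Cas9 and a self-excising cassette. Cross it to your ligand and myoblast marker strain, keeping sink-free controls.
4. Confirm capture by spinning disk before interpreting anything. YPET should appear on muscles near the source only when the sink is present. Subtract gut autofluorescence using a channel with 445 nm excitation and emission near 642 nm. Capture is established for mNeonGreen-tagged ligand and should not depend on the tag, but this step checks yours.
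5. Score both myoblasts after migration should have ended, staging by the gonad or vulva. Normal cells centre over the uterine cells and P6.p. Expect about half to be misplaced, mostly too far posterior.
6. Measure ligand within each myoblast's outline in a z-projection, ideally with a photon-counting camera. Use only correctly positioned cells in both groups, because distance from the source affects uptake. Compare matched stages with a Mann–Whitney test, expecting reductions at the one-cell and eight-cell stages.
7. Inspect the muscles, since an intact receptor might signal or bind other ligands.

Depletion will be partial, and a little ligand can be enough, so cells that arrive do not show that spreading is dispensable. To abolish spreading, edit the locus to tether EGL-17 to the membrane, which should give fully penetrant defects.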